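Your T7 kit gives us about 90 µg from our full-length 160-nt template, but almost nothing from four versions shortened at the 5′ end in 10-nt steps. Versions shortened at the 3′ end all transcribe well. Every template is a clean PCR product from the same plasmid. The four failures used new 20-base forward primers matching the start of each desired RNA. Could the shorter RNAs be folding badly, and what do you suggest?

The four failing templates almost certainly lack a T7 promoter. A 20-base forward primer that simply matches the new start of the RNA amplifies from that point onward, leaving the upstream promoter out. You get a clean PCR product that the polymerase cannot use. Your 3′ truncations work because they retain the original forward primer, and with it the promoter. RNA folding is very unlikely to explain all four failures.

You can confirm this from the primer order sheet. Then reorder each primer with five or six spare bases at the 5′ end to help the polymerase bind, followed by the 17-base T7 promoter core, two Gs and your existing 20 matching bases. That makes about 45 bases, and standard desalting is usually adequate. Transcription starts at the first of those Gs, so they will be part of your RNA. Where possible, move the boundary slightly to use natural Gs, and otherwise check that the additions do not change the predicted fold.

Repeat the PCR with the same reverse primer, calculating the annealing temperature from the matching portion only. Each product should be about 25 bp longer than its failed counterpart, which you can see side by side on a 3% agarose gel. Purify it and use about 1 to 2 pmol, roughly 100 to 200 ng, per 20 µL reaction for two to four hours at 37 °C. Run the full-length template alongside as a control. You should get tens of micrograms, perhaps somewhat less from the shortest versions.

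If one construct remains weak with the promoter in place, look at its first six to eight transcribed bases, because a U-rich start encourages abortive initiation. Moving the start by a few nucleotides often fixes this, and doubling the template or incubating overnight can also help. If you need an exact 5′ end that does not begin with G, place a self-cleaving hammerhead ribozyme ahead of it and gel-purify the released RNA.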